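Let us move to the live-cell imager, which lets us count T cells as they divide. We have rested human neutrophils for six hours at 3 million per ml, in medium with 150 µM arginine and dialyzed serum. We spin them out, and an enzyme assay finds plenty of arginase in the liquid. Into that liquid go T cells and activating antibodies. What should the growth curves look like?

Most people reason from arginase to flat curves, but the assay only shows capacity under ideal conditions. Neutrophils release a small, unidentified T cell stimulant within minutes, whereas arginase needs about 48 to 72 hours of conditioning to dominate. So look at the clock. Six hours predicts more division than in activated controls, even without an inhibitor. These timings rest on limited evidence, so image supernatants from 30 minutes and 24, 48 and 72 hours, each made with and without an arginase inhibitor. Expect suppression only in the late, uninhibited ones.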